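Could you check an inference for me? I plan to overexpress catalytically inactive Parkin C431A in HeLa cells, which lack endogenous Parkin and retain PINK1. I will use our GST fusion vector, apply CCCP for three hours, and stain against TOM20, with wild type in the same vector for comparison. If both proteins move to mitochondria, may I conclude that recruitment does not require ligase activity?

Your whole comparison takes place within one kind of fusion. When an attachment changes a protein's contacts, it can erase the very difference that an experiment is designed to find. In Toxoplasma, a fluorescent degradation tag can impair a kinase so much, probably through its bulk, that destroying the kinase reduces gliding no further. The kinase then seems unnecessary.

Your tag would make catalysis seem unnecessary by the opposite route, improving the defective sample. GST dimerizes, and GST-C431A does accumulate on depolarized mitochondria. Your wild type cannot expose this, since it goes there anyway.

So you could draw that conclusion only for the fusion. With GFP or HA, Parkin needs to deposit ubiquitin, which PINK1 turns into additional docking sites. Self-association bypasses that requirement, probably by delivering several molecules to each scarce phospho-ubiquitin. This makes it a good tool for trapping transient E2 partners, but a poor one for your question. Run wild type and C431A with both HA and GST, scoring over 100 cells in each of three experiments alongside vehicle controls. Expect HA-C431A to recruit poorly. Add GST-C431A carrying A320R, which should lose recruitment because it disrupts phospho-ubiquitin binding.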